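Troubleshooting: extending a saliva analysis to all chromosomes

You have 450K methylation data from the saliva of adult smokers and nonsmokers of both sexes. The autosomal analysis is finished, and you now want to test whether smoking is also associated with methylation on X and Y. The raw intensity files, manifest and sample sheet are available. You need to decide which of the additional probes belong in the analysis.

Most people first rerun their autosomal script and assume that X loses its proportional share of probes. For the polymorphism filter, that arithmetic can predict over a thousand removals when the true number is zero. The Chen 2013 polymorphic list flags nothing on X or Y, so genotype can still masquerade as methylation there. The gap is easy to overlook because the accompanying cross-reactive list includes both chromosomes.

The first two remedies matter most.

1. Match every exclusion list to the manifest and count unique probes per chromosome. No X matches means missing coverage. A Y count below ten is normal and may be correct.
2. Switch to a recent variant annotation that has X entries, preferably one considering each probe's last five bases and extension site. At minor allele frequencies above 1%, expect roughly 150–180 X removals. For underrepresented ancestries, also examine fluorescence intensities for genetic artifacts.
3. Audit the cross-reactive list on its own. It should flag around 800–1,300 X probes and 115–175 Y probes.
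4. Judge Y detection p-values and variability only in donors with a Y. Other donors supply background, and including them can eliminate most Y probes. Bead counts and X detection can stay pooled.
5. If you later infer X inactivation, consider dropping repetitive elements and cancer-testis promoters, since those promoters are usually methylated whatever their inactivation status. Verify alignment specificity for hits in retained repeats or the X-transposed region.
6. Tabulate each step's losses by chromosome, investigating surprising zeros and almost complete losses. Report reference versions, frequency thresholds and actual removals. If you keep a list without X entries, state that X is unfiltered for polymorphisms.

Leave the autosomal filters as they are. Lists define polymorphism differently, so the number of truly affected probes is uncertain, and the intensities behind important hits deserve a look. Recount for EPIC or newer annotations.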